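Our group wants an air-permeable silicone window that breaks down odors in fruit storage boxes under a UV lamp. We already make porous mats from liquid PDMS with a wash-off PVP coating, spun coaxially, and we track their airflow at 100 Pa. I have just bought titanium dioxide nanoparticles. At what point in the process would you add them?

The tempting choice is the PVP solution, but ZnO added there can leave an airtight film after washing, despite normal-looking fresh fibers. For titania, that is a risk to test. Spin without particles, cure for 24 hours at 100 °C, and rinse three times with ethanol first. Then borrow the ZnO conditions as a starting point. Immerse the supported mat in 0.1–0.35 mg/mL particles in isopropanol, supplying 4–14% of its mass, and irradiate for two hours at 365 nm and 5 mW/cm². Rinse, dry, and compare airflow with several plain mats before testing odor removal.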